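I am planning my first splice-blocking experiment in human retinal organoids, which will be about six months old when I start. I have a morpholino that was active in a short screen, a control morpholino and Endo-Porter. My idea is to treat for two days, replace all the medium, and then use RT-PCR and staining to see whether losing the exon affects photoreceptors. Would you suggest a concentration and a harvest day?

What stands out is the two-day exposure in such mature tissue. At around day 180, morpholino skipping builds over four weeks, even after a single dose. An early harvest could lead you to discard a good oligo or increase it to toxic levels. This is known for PROM1 exon 4 in one line, so expect it provisionally for your target.

The cause is unsettled. Morpholino might persist in nondividing cells while penetration, endosomal escape and mRNA replacement proceed slowly, but that idea is untested. Cells might instead keep absorbing oligo from the medium, in which case your full medium change could stop the rise. Weekly dosing is a sensible default under either explanation, so you needn't resolve this first. The uncertainty only means that you shouldn't count on one washed-out dose.

Use 10 µM morpholino with 6 µM Endo-Porter every week for four weeks, treating age-matched controls with the control oligo. Follow lactate dehydrogenase release against untreated organoids, as tolerance of repeated dosing is uncertain. Collect for both RT-PCR and staining at week 4.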